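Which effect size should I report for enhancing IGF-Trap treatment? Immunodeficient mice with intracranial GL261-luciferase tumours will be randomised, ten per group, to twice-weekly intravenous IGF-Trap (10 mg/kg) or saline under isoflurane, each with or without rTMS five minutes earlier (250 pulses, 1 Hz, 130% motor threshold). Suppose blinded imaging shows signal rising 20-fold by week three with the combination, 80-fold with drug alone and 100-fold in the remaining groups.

Enhancement means what rTMS adds to the drug, so the relevant comparison is the combination against IGF-Trap alone. Comparing it with saline would give an 80% reduction, but that includes the drug's own effect.

Could stimulation itself be slowing the tumours? If so, the saline plus rTMS group would grow less than the saline group. Both rise 100-fold, so a direct effect does not account for the fourfold difference. IGF-Trap leaves 80/100, or 0.80, of control growth without stimulation and 20/100, or 0.20, with it. The interaction ratio is thus 0.20/0.80, or 0.25, identical to the direct comparison of 20 with 80.

Analyse each mouse's log fold change in a two-way model containing drug, stimulation and their interaction, and back-transform to obtain 95% confidence intervals. Show all four groups, and report as your main effect a ratio of 0.25: adding rTMS to IGF-Trap lowered the three-week fold rise in tumour signal by 75% compared with IGF-Trap alone.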